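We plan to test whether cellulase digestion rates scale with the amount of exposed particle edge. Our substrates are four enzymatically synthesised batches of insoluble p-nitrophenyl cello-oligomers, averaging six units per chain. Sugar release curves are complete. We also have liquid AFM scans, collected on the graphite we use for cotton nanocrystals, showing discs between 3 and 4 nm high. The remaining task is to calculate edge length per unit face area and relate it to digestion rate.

The discs were imaged on graphite, where this material gives soft, rounded features that the tip follows poorly. Their believable height does not make their perimeters trustworthy, and our predictor depends entirely on outlines. Graphite's usefulness for cotton nanocrystals does not carry over.

We will therefore reimage all four batches on freshly cleaved mica, where rigid sheets roughly 4 nm thick are expected. For each, 60 µL of a 4 mg/mL aqueous suspension will dry on 1 cm² for 16 hours. Following a water rinse, we will scan under 50 mM sodium acetate, pH 5.0, by low-force tapping.

Only isolated sheets with reproducible boundaries in trace, retrace and repeat scans will count. We will divide their summed perimeter by their summed face area and plot digestion rate against that ratio.

Any relationship will be provisional, because the ratio describes dried, rehydrated sheets on mica, whereas digestion occurred in suspension. Evidence on support effects is sparse, and mica too may rearrange particles or retain only some of them.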